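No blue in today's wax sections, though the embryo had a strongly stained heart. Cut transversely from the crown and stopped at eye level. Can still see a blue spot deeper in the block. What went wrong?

Most likely nothing went wrong: you haven't reached the heart yet. Transverse sections from the crown to the eyes pass through the head, and the blue spot deeper in the block should be the heart, with its stain intact after processing.

1. Put the block back in the same orientation and keep cutting through the jaw region towards the spot. The embryo is curled, so the face and heart may appear in the same section.

2. Start keeping every section, at about 7 to 10 µm, a little before you reach the blue, so that you don't lose the outflow tract.

3. Check an occasional section under the microscope while it is still in wax. Strong X-gal staining is visible without further treatment.

4. Keep dewaxing and clearing in xylene brief, since long exposure can fade the blue, and counterstain lightly with nuclear fast red.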